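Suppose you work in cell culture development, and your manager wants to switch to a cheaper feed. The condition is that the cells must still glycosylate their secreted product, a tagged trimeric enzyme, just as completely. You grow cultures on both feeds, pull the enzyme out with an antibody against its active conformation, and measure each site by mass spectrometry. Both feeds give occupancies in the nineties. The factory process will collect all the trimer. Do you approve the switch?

Think about what would happen if the cheap feed really were worse. Some trimers would lack glycans, and if those also bound the antibody poorly, you would wash them down the drain. What remained would look excellent. This sort of selection can add twenty or so percentage points to occupancy, sometimes more, even at sites nowhere near the epitope. That could hide the very difference you are testing for. Folding defects may be the link, although that is unproven.

So base the decision on enzyme captured by its tag and then sized on a column to isolate trimer. Confirm the size on a native gel. Use at least two independent cultures per feed, and at each site divide the glycosylated signal by the glycosylated and unglycosylated signals together. Now compare the feeds site by site.

Send part of every harvest through the antibody too, with identical analysis. We have little evidence on how this bias varies among proteins, and that comparison tells you about yours. Approve the feed only if the tag-purified trimer holds up.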